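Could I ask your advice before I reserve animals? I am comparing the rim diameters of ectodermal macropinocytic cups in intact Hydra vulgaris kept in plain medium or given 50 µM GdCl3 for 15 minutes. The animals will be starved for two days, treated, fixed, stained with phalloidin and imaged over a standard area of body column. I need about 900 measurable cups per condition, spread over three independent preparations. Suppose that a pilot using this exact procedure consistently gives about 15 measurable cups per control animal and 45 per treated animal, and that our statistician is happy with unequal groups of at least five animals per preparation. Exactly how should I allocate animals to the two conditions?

Your target works out to 300 cups per condition in each preparation, so the numbers depend on whether the pilot yields will carry over. Gadolinium does more than block stretch-activated channels. It precipitates with phosphate and carbonate, binds membranes and can alter contraction, which would change how much epithelium falls within your standard area. However, your pilot used this exact procedure, so any effect on yield is already included in the 45 cups per animal. The chloride it brings, 150 µM, is a small addition.

Starvation can change animal size and cell activity, but both groups get the same two days. Fixation can shrink tissue, and phalloidin also lights up muscle processes and cell junctions that could obscure rims. Again, both groups are handled alike, and your figures count measurable cups, so those losses need no second allowance.

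The animals themselves contribute something besides cups, because cups from one Hydra share its physiology and are not independent observations. Using fewer treated animals therefore gives less information about variation between individuals, even with matching cup totals. That would worry me if the threefold yield left you with only two or three per preparation. Here, 300 divided by 15 gives 20 controls, and 300 divided by 45 rounds up to seven treated animals, comfortably meeting your statistician's minimum.

Dropping to five treated animals would give only about 675 cups overall. Matching the controls at 20 would give about 2,700, three times what you need.

Allocate 20 control and seven treated animals to each of the three preparations. That means reserving 81 Hydra, 60 for plain medium and 21 for GdCl3, for an expected 900 and 945 measurable cups respectively. Given your consistent pilot, I am confident this will bring you close to your target.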